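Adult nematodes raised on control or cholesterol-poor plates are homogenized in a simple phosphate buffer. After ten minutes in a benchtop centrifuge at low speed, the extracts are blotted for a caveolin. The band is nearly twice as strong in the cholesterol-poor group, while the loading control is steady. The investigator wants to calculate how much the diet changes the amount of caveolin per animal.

Measure the total first, by boiling counted worms in SDS sample buffer and loading equal worm equivalents without any clearing spin. The reason follows from where the protein goes.

A detergent-free homogenate holds a total T. Even slow centrifugation sediments membranes, dividing T into a pellet P and a supernatant S. Defining p = P/(P + S) gives S = T(1 − p). With a loading control that partitions alike on both diets, the treated-to-control ratios obey:

S_treated/S_control = (T_treated/T_control) × (1 − p_treated)/(1 − p_control).

The existing blot supplies only the left side, so no number of repeats can separate the two factors. Hypothetically, lowering p from two thirds to one third doubles S at constant T. The reverse shift halves it.

To find p, spin comparably homogenized samples, resuspend each pellet to its supernatant's volume, and blot equal volumes. Confirm that P + S approximates the saved input. Whether this diet alters p must be tested in independent preparations.

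Report the uncleared ratio as abundance and any change in p as redistribution.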